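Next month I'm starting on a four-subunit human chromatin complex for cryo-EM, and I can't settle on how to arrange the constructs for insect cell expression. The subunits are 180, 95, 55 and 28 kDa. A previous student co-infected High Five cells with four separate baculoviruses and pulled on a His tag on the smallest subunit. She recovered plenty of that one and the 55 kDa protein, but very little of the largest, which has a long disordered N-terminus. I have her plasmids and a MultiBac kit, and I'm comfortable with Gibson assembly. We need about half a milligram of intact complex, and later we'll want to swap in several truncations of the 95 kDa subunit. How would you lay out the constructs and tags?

I'd put all four genes in one virus and move the purification tag to the 180 kDa subunit. Co-infection gives cells uneven gene doses, and pulling on the smallest subunit enriches the 28/55 subcomplex.

1. Give the 180 a C-terminal, 3C-cleavable Twin-Strep tag, so you select for the limiting subunit.
2. Assemble the 180, untagged 55 and His-tagged 28 in pACEBac1, each with its own polh or p10 promoter and terminator. Use unique Gibson overlaps, since those elements repeat.
3. Put the 95 in a donor such as pIDC, propagated in a pir+ strain, and add it by Cre fusion. Each truncation then needs just one small construct.
4. Sequence the whole fusion, check all four genes in the bacmid and use low-passage virus.

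Test 50 mL cultures of Sf9 and High Five at 48 and 72 hours, then budget 2 to 4 litres. Purify by Strep-Tactin, heparin and size exclusion, with protease inhibitors. Blot the lysis pellet too, because the missing 180 may be chromatin-bound and need Benzonase followed by 300 to 400 mM salt.

If its N-terminus is clipped, add an N-terminal FLAG for a second selection, or trim the disordered region if assembly allows. Should the large construct prove unstable, co-infect with the 95 on a second virus.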